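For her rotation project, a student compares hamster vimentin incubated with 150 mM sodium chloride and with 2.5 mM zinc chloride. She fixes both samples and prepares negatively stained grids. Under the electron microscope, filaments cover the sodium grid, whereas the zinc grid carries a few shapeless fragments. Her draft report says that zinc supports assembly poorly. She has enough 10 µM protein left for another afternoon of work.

**1. Do her images justify that statement?**

No. Zinc can assemble vimentin into bundles vastly larger than single filaments, yet these scarcely appear on grids, even when fixed. Loss during grid preparation is the likely but untested reason. She can check for missed material by spinning a parallel reaction at 100,000 × g for 30 minutes and running pellet and supernatant on a gel.

**2. How should she spend the afternoon?**

Above all, she should observe the reaction where it happens. She should stir 5 µL of 5 mM ZnCl₂ into 5 µL of protein on a glass slide and lower a coverslip. After about 15 minutes at room temperature, with no washing or drying, she should search large areas for thick fibres by differential interference contrast. Slides lacking zinc or protein serve as controls, and FITC-labelled vimentin can show by fluorescence that the fibres contain protein.

**3. If a matching NaCl slide looks blank, were her original filaments an artefact?**

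No. Individual 10 nm filaments lie below optical resolution, so she should keep relying on electron microscopy for that condition.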